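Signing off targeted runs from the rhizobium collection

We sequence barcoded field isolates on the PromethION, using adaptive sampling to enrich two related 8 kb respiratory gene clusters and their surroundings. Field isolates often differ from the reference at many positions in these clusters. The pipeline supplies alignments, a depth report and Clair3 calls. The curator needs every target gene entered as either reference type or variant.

Enriched reads can still map to the wrong copy of a long, variant-dense repeat, silently erasing SNP calls.

1. Inspect allele fractions in both clusters, because exchanged reads create mixtures while depth can stay normal.
2. Build each cluster's consensus from reads anchored in unique flanks, because those establish origin. Count them and confirm that mixtures clear.
3. Run Medaka with the matching model, because it may recover SNPs most callers miss. Evidence is sparse, so verify against step 2.
4. Enter "unresolved" wherever copy-specific support is lacking, because absent calls cannot establish identity.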